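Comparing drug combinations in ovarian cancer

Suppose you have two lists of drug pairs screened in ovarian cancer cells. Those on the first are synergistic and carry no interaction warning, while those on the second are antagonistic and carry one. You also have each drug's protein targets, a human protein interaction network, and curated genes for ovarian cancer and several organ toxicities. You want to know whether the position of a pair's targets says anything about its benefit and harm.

Do not read closeness as risk. By shortest-path separation, synergistic, unflagged pairs tend to lie nearer to both cancer and toxicity genes.

Instead, spread a signal from each pair's pooled targets, iterating p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix and p₀ uniform over targets. Rank non-target genes, keep those above the curve's elbow, and test disease and toxicity enrichment separately. Expect stronger disease enrichment in synergistic pairs, and stronger general toxicity and liver injury enrichment in flagged ones. Cardiotoxicity and neurotoxicity can still run backward.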